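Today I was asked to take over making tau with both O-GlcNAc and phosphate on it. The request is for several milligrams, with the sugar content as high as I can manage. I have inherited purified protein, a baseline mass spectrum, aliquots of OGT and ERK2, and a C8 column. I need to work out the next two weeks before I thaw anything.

OGT won't finish the job, so I am relying on the column to raise occupancy. That only works before phosphorylation, probably because mixed phosphoforms blur the sugar's slight shift. I will therefore pass up the roughly 1.4-fold boost that phosphate gives OGT.

I'll glycosylate, slice the C8 peak finely, and bank the heaviest fractions once their masses confirm enrichment. The lighter ones get desalted for another round. Only the combined enriched pool goes to ERK2, which should barely notice the sugar. A sugar-free kinase control will tell me whether that holds.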